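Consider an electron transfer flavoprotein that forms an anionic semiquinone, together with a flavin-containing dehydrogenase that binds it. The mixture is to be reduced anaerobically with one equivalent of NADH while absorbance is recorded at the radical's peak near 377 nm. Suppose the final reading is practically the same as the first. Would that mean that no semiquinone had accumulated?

Start from the Beer–Lambert law. For path length l, the change is a sum over all absorbing species:

ΔA/l = Σ εᵢΔcᵢ.

A zero sum does not require a zero radical term, because NADH consumption and hydroquinone formation can offset it. Spectral fitting separates these terms, but assumes that each coefficient ε survives mixing.

That assumption is doubtful for Acidaminococcus fermentans EtfAB with butyryl-CoA dehydrogenase. There, at pH 7.0 and 4 °C, the partner increases radical yield behind an almost flat trace, probably in part because binding lowers the semiquinone's ε. In other pairs, this is a risk to check.

Unchanged coefficients and concentrations imply a testable relation:

D = A(mixture) − A(flavoprotein) − A(partner) = 0.

Measure D across the spectrum at matched working concentrations, using flavoprotein titrated with dithionite to maximal semiquinone, and again using oxidized protein.

A nonzero D, or an unexpectedly flat trace like this one, requires a signal independent of ε. The double integral of a nonsaturated electron paramagnetic resonance spectrum is proportional to radical concentration. Calibrate it with semiquinone standards, and take the yields from replicate frozen endpoints with and without the partner.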